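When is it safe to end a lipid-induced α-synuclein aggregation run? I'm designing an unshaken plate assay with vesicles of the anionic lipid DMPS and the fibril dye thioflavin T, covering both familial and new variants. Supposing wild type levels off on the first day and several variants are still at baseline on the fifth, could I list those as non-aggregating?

No, because five flat days are just what G51D gives before it surges. With 100 μM protein and 200 μM small DMPS vesicles at pH 6.5 and 30 °C, G51D and E46K go from below wild type at 100 h to about 50 times its signal, or higher, at 400 h. A30P stays low, so a slow start cannot tell you which way a new variant will go.

Run one sealed plate for 400 h, reading every 20 minutes. Include wild type and a G51D positive control, with everything in triplicate, plus and minus lipid. To avoid a false plateau from saturation, begin with a gain that keeps wild type below 1% of scale. Compare the order at 40, 100, 200 and 400 h.

If samples climb late, check for evaporation, degradation and actual fibrils, then confirm with another protein batch. Judge yield from leftover soluble protein rather than brightness. If even G51D stays flat, troubleshoot and rerun. If it alone climbs late, end future runs at your samples' plateau.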